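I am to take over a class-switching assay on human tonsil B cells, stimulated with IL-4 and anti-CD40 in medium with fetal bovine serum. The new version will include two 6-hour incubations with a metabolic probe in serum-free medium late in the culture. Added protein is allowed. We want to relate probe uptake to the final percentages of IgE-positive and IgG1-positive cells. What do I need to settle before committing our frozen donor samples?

My main concern is whether leaving serum changes the IgE result. In mouse splenic B cells given these stimuli and otherwise grown in 15% fetal bovine serum, two 6-hour serum-free periods lower the IgE-positive fraction. The serum supplies glucocorticoid activity that supports switching to IgE. It isn't established that human cells respond the same way, so I need a direct check.

It would be tempting to look at IgG1, which is easier to count, and move on if it seems normal. But IgG1 stays nearly unchanged in the mouse cultures while IgE drops. My check has to read IgE itself.

1. I will stimulate a donor's cells as usual and split that culture just before the first incubation.
2. One half will go through both planned serum-free periods. The other will get identical washes and timing, but in medium with serum.
3. I will keep IL-4 and anti-CD40 equal in both halves and leave out the probe, so that serum is the only difference.
4. After each period, I will wash both halves and return them to serum medium.
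5. At the usual harvest, I will compare the percentages of live B cells that are IgE-positive, repeating the pairing to see whether any difference holds.

A consistent drop without serum will mean our assay is affected. In that case I will try 2% B-27 during each period, since it contains corticosterone, gives full recovery in the mouse system, and suits a probe that tolerates protein. The protein-free option in mouse cells is 100 ng/mL corticosterone or dexamethasone. I will judge the supplement against the washed serum control. Simply seeing more IgE with steroid would not show that withdrawal had done harm, because steroid raises mouse IgE even in serum.

The first vials I thaw will go to the split comparison.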